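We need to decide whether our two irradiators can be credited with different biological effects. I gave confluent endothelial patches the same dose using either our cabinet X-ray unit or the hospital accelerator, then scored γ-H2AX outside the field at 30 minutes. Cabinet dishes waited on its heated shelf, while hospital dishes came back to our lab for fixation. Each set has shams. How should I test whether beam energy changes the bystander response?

First make the handling equal, because only the hospital cultures travelled. Movement can suppress damage millimetres from the field, probably by dispersing messengers that keep a cellular relay going. That could masquerade as a weaker beam effect, and shams have no relay signal to lose.

At each machine, keep dishes warm and still through to fixation, and add a carried group, each with matched shams and timing. Compare beams using only stationary, sham-subtracted percentages in a band fixed beforehand. Evidence on movement is sparse, so estimate its contribution from your own stationary-minus-carried differences.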